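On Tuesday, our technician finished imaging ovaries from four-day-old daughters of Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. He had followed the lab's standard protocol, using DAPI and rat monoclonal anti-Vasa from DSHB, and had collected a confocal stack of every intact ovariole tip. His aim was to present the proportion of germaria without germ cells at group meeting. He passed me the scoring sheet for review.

Calling a Vasa-negative germarium empty is standard practice, but here it inflates germ cell loss. This monoclonal binds melanogaster Vasa and misses simulans Vasa, the only form detected in hybrids from germarium through stage 3. Almost any occupied tip could therefore look blank.

He should verify that another anti-Vasa stains germaria from each parent species, then rescore hybrids with it. Because the timing is known from just one cross, he should keep the monoclonal in a second channel to see how much it misses in his flies.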